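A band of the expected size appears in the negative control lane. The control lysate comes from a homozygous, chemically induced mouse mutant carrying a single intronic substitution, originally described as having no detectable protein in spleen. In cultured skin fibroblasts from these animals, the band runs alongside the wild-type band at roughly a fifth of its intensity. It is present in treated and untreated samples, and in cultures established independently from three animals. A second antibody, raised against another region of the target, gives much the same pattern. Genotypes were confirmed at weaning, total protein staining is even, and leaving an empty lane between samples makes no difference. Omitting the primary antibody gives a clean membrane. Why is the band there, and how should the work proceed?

The band is most likely real protein, made because the allele is leaky. An intronic substitution usually acts by disrupting splicing and leaves the coding sequence intact, so any correctly spliced transcript still yields normal protein. The proportion can vary between cell types, and undetectable in spleen on one blot does not mean absent in fibroblasts. Two antibodies against different regions, the matching size and three independent cultures make cross-reactivity unlikely, while the other controls exclude spillover and secondary antibody background.

The main alternative is an aberrant transcript that stays in frame. Skipping a small exon or using a nearby cryptic splice site could give a protein that looks full length but has altered function.

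To distinguish these, run RT-PCR on mutant and wild-type fibroblasts with primers one or two exons either side of the affected junction, and sequence every product. A normal junction in the mutant supports leakiness, whereas an in-frame change suggests a variant protein. Quantify the correct transcript by junction-specific qPCR. Treating a parallel dish with 100 µg/ml cycloheximide for four hours helps reveal products normally removed by nonsense-mediated decay. Confirm the genotype of the cultures while harvesting.

Include spleen from the same colony in the RT-PCR and on a blot, alongside a twofold dilution series of wild-type lysate. This shows whether the tissues really differ or whether a fifth of the normal spleen signal would simply be missed. For direct proof of identity, treat mutant fibroblasts with two independent siRNAs and look for loss of the band after 48 to 72 hours.

Meanwhile, treat these cells as a probable hypomorph and stop using them as the negative control. Use a CRISPR knockout or cells from a validated deletion line, with knockdown as the fallback. There is no reason here to reject either antibody. Revisit any functional conclusions that assumed a null, since a fifth of the normal protein can support substantial activity, and an intact treatment response would not show that the target is dispensable.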